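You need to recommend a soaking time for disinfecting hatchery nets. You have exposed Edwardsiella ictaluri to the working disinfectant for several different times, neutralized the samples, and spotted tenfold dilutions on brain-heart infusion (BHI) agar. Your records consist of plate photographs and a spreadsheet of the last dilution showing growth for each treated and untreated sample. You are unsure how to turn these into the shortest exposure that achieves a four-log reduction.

First establish whether the plates can support a count. A log reduction requires separate colonies, and E. ictaluri on ordinary BHI agar can give patches that simply disappear at the next dilution. Peroxide in the agar probably prevents sparse cells from growing while dense ones protect each other. Scattered survivors could therefore be scored as dead, making your soaking time too short. There is no established correction factor, so repeat doubtful counts with catalase in every plate.

1. Cool sterilized BHI agar to 45–50 °C and blend in fresh, filter-sterilized bovine liver catalase at 100 U/mL. A litre needs 100,000 units, which is 20 mg of a 5,000 U/mg powder. Mix gently, pour straight away, and store in a dark refrigerator.
2. Run an untreated dilution series on this agar and on plain BHI. Support for the supplement is limited to one strain, with the dose unoptimized and the explanation unconfirmed. Plain agar is acceptable if both give the same numbers of discrete colonies.
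3. Confirm that numbers drop roughly tenfold per dilution. If catalase plates still jump from patches to nothing, see whether the enzyme fizzes in hydrogen peroxide, then prepare a new batch.
4. If organisms from the nets force you to use a selective agent, keep the catalase in. Use nonselective catalase agar as the recovery standard, because agreement with plain BHI may only reflect a shared failure.
5. Repeat the exposures with at least three cultures, plating treated and untreated samples on the same batch.
6. Grow them at 30 °C, examine them the following day and at 48 hours, and take readings once they are steady.
7. Convert the mean number of separate colonies to CFU/mL by multiplying by the dilution factor and dividing by the spot volume in millilitres.

Calculate the reduction as log10(untreated CFU/mL ÷ treated CFU/mL), and choose the shortest time that consistently reaches four. Report blank spots as below the detection limit, and make sure that limit is low enough to demonstrate the reduction.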